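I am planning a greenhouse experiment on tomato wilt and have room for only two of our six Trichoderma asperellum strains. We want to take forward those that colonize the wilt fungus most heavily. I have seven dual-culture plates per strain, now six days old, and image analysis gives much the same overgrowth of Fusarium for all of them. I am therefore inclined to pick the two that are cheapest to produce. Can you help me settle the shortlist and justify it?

Let cost decide only after you have measured how much Trichoderma each colony contains. Your strains may not be tied, because Trichoderma can move into Fusarium along the agar or pack more mycelium into the same visible patch. Evidence on the size of this effect is limited, so check it on your own plates.

1. **Record their appearance.** Take final photographs and score sporulation, since spores, like dead cells, add DNA. Section one spare plate per strain vertically where the fungi meet to look for deeper growth.
2. **Take the whole colony.** On each remaining plate, recover all mycelium within the Fusarium border, including Trichoderma on top and the layer lying on the agar. Exclude growth beyond the border. Everything depends on this harvest, because no assay can count what a plug or surface scrape leaves behind.
3. **Prepare the DNA.** Keeping plates separate, weigh, freeze and homogenize the material, then extract a weighed portion.
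4. **Run absolute qPCR.** Choose Trichoderma-specific primers for a target with equal copy number in all six strains, preferably one. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard.
5. **Validate the assay.** Fusarium-only DNA should be negative, and efficiency, 10^(−1/b) − 1, should be around 90–110%. Test diluted extracts for inhibition.
6. **Scale up.** Each colony's total is 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Avoid ranking by percentage of Trichoderma DNA, which can climb simply because Fusarium declines.
7. **Make the shortlist.** Compare mean log10 totals across replicate plates, reading a gap of d as a 10^d-fold difference. Advance the top two, using cost to separate strains that remain indistinguishable.

This justifies your choice on the grounds of colonization. Whether those strains control wilt is something the greenhouse experiment must still establish.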